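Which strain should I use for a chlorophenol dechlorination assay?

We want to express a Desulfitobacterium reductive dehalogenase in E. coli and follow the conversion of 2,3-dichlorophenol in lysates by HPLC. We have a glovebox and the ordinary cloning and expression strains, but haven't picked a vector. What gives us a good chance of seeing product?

Most people reach for T7 expression in BL21(DE3), which can yield little dehalogenase activity. Start with pTrcHisA in DH5α plus the B12 uptake plasmid pRSFDuet-BtuCEDFB, which can improve cofactor loading even without T7 polymerase. Supply hydroxocobalamin, iron and cysteine, and keep induction and assays anoxic.

DH5α's roughly fivefold edge is known only for the chloroform enzyme TmrA, so run your construct in both strains, with and without the helper, beside a TmrA control. Measure product from equal cell masses early and overnight, and keep the winner.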